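A microbiologist naturally assumes that a compound which fails the standard growth test is inactive. Yet a fatty acid synthesis inhibitor can fail against Cryptococcus in air and succeed at tissue levels of carbon dioxide, possibly through changes in the fungal membrane.

A protein variant, likewise, may withstand heat normally in plain buffer but poorly among concentrated polymers, which probably promote its aggregation as a packed cell would. Both simplified tests leave out the condition that reveals the effect.

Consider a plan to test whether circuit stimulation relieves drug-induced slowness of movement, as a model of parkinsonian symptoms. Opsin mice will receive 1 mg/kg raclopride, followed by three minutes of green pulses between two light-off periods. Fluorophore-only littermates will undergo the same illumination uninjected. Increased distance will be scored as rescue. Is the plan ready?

The control omits a challenge present in the real test, so it will miss anything that emerges only under that challenge. Uninjected mice are the counterpart of air or plain buffer, and the concealed effect belongs to the light. Given raclopride, even opsin-free mice can walk more during illumination, perhaps through arousal. Although documented in only one setup, this could make useless stimulation look therapeutic.

The plan needs amending. Give both groups raclopride and vehicle on separate, counterbalanced days, with matched light. Measure absolute changes from baseline, because percentages exaggerate small movements in slowed animals. Report rescue only when opsin mice improve reliably more than controls receiving the same drug and illumination.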